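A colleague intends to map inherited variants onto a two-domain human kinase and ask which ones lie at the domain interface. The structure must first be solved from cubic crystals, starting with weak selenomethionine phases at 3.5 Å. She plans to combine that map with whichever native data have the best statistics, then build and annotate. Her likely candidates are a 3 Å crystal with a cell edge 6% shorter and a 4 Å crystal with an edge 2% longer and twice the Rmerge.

Choosing by statistics could leave her no model to annotate. In another cubic two-domain protein, cross-crystal averaging with a close-cell native exposes a domain, but a sharper native shrunken this much reportedly gives nothing interpretable. She should average with the 4 Å crystal first, confirming non-isomorphism, high multiplicity and strong outer-shell I/σ. Matched runs with the other native and without a partner will show whether her kinase agrees. If its connectivity is best, she should place each domain's averaged density separately in the 3 Å crystal by molecular replacement, and map variants only after building there.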